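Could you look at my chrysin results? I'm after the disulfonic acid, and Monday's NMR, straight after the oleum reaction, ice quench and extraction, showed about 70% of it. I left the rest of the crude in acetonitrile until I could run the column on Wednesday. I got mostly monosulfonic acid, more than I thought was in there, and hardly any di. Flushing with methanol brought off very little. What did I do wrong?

Most likely, your disulfonic acid lost a sulfonic group during the two days in solution. Sulfonation is reversible, especially on a ring as electron rich as chrysin's, and your crude probably contained both sulfuric acid and water. Once out of oleum, a hydroxyl-rich arene can fall back to a stable monosulfonic acid within hours at room temperature, though chrysin's rate needs checking. That would explain the extra mono, but it is worth weighing it: clearly more than 30% of the crude on a molar basis supports conversion.

There are three other possibilities:

- The di never reached the column. It or its salts may have separated from acetonitrile, so dissolve any flask or filter residue in water and check it.
- It is still on the column. If you used silica, methanol may not release it fully. Stir some of the top layer with water and analyse the filtrate.
- Monday's sample was unrepresentative or the ratio was overestimated. Reintegrate against H-3, remembering that the 6,8-disulfonic acid lacks both H-6 and H-8, while the mono retains one.

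The quickest test is an NMR of any leftover Wednesday crude. Mostly mono puts the loss before the column. If none remains, keep a little of the next batch's acidic crude in acetonitrile and compare it fresh and after 1, 3 and 48 hours, including any solid.

Next time, keep the reaction conditions, neutralise straight after the quench and isolate the sodium salt the same day. Quench on ice, keep it below about 10 °C, and bring it to pH 5 to 6 with sodium hydroxide, finishing with bicarbonate. Avoid excess base, and never let the acidic crude stand or concentrate it with heat. Load the aqueous solution onto C18, wash out the sodium sulfate with water, then elute with increasing methanol. The di comes off first, possibly in the washes, so keep everything until checked.

Without C18, try salting out with sodium chloride and recrystallising from aqueous ethanol. If you have to pause, neutralise first and freeze it. Your recovered mono is still useful, since you can dry it and put it back through the oleum.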